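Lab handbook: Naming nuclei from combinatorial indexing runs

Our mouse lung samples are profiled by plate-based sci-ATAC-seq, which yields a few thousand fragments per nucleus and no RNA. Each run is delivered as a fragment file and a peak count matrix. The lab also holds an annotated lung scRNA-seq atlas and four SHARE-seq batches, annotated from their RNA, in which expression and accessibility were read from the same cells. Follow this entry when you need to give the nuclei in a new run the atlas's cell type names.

1. **Convert both the SHARE-seq and sci-ATAC-seq fragments to gene activity.** Count over each gene body plus 2 kb upstream. This is the most important choice. The delivered peak matrix is tempting because it includes distal enhancers, and paired data let you use it without matching features to RNA. However, a nucleus registers very few of its peaks, and pooling probably removes more noise than information, so labels can be more accurate.

2. **Use the same gene coordinates and normalization for both.** Coefficients learned in one dataset must mean the same thing in the other.

3. **Keep SHARE-seq as the bridge.** Accessibility is not expression, and the paired cells teach the model how they relate.

4. **Fit the atlas.** Code its K types in a matrix Y, with +1 for a cell's own type and −1 elsewhere. Fit Y ≈ X_ref B on normalized RNA by partial least squares (PLS). Begin with K components and cross-validate to avoid overfitting.

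5. **Score the bridge RNA.** Rescale X_bridge B to obtain S. Leave these scores continuous, because hard labels discard ambiguity.

6. **Fit a second PLS model, S ≈ Z_bridge C.** Z is gene activity, so this model predicts identity from chromatin alone.

7. **Label the new run.** Rescale Z_query C and take each nucleus's top score. If you cluster the scores, set negatives to zero first, which tends to help.

8. **Check against peaks.** Let each SHARE-seq batch be the bridge and predict the others from ATAC only. After matching label categories, average the per-type error rates so that rare types count equally. Choose normalization this way too. Support for this default is narrow, especially for fine types, and peaks may win with deeper libraries or enhancer-defined states.

9. **Archive the peak matrix.** Questions about individual regulatory elements still require it.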